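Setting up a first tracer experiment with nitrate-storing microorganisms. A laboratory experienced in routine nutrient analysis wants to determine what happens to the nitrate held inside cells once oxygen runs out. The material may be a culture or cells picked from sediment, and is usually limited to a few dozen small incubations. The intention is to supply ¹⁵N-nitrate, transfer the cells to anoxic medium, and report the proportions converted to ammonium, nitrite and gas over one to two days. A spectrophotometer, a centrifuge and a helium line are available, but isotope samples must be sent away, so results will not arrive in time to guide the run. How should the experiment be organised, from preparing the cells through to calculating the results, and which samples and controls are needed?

Run a time course in which whole vials are sacrificed, and compare products with the measured loss of intracellular nitrate. Measure the store's starting ¹⁵N fraction too, because old nitrate can persist even after starvation, and its unlabelled products look like a missing sink. First do an unlabelled pilot, using colorimetry to choose cell numbers and timing, and confirm the isotope facility's sample requirements.

Load cells overnight in oxic medium with about 100 µM ¹⁵N-nitrate. Wash gently three times in nitrate-free medium of matching salinity, checking the last wash. Distribute into helium-purged, nitrate-free medium in 6 mL Exetainers without bubbles, using caps degassed under helium, and incubate dark at habitat temperature.

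With 36 vials, sample triplicates at 0, 2, 6, 12, 24 and 48 hours. Use the remainder for killed cells, last-wash medium without cells, and unlabelled cells, in triplicate at the start and end. Associated bacteria may contribute unless the material is axenic.

At each sampling, mix and withdraw 2 mL, replacing it with helium. Preserve the vial for N₂ and N₂O with 100 µL of 50% zinc chloride. Centrifuge the withdrawn portion and freeze pellet and supernatant separately. Extract pellets by freezing and boiling, then measure nitrate, nitrite and ammonium in both fractions, reserving aliquots for isotopes.

From each batch's three time-zero extracts, calculate f = ¹⁵N-nitrate / total nitrate, checking later extracts to confirm it stays constant. Divide each product's gain in excess ¹⁵N by (f × total nitrate lost from cells plus medium). Count ³⁰N₂ twice, correct for dissolved and withdrawn gas, and sum the yields before reporting any shortfall as unrecovered. If f cannot be measured, yields based on the tracer's enrichment are lower bounds.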